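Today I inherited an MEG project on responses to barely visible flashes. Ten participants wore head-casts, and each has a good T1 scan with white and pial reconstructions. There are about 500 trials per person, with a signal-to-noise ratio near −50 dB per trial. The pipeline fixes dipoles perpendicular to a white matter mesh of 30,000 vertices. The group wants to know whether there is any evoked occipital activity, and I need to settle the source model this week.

Is there any reason to rebuild the orientations? There would be if these were strong evoked responses. With a still head and a clean signal, MEG can distinguish direction errors of roughly 15°. Pointing dipoles from white vertices to their pial partners then tends to improve fit, since it turns them about 25°, while polishing the white normals turns them only about 10° and achieves little.

But my signal is at −50 dB per trial. At that level, with this many trials, noise swamps the field differences between orientations, and I should not expect even a large rotation to register in the model evidence. Head-casts and good anatomy cannot make up for that.

So I will keep the normals of the decimated white mesh, compute the lead fields once, and invert the averaged responses as planned. I will define the occipital region and time window beforehand and test against baseline across participants. My effort belongs in artifact rejection and in reporting uncertainty, including the fact that a null result would not rule out a weak response.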